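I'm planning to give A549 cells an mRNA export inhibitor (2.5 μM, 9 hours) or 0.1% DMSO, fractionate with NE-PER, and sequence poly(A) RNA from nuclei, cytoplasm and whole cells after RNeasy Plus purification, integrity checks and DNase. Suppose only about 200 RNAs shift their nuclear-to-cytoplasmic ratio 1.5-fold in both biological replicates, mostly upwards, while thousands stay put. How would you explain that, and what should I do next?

Let's draw two boxes, nucleus and cytoplasm. Slowing an RNA's export fills the first while decay drains the second, so its ratio rises.

Could leaky nuclei have flattened everything else? Leakage would compress differences, but hiding thousands of shifts would take extensive mixing, and it wouldn't readily produce the same 200, mostly rising, twice. We can confirm that NEAT1 and MALAT1 are strongly nuclear, and GAPDH mRNA mainly cytoplasmic, in both treatments.

Could library normalisation conceal a general block? It would remove a perfectly uniform shift, but half-lives vary widely. After nine hours, a general block should deplete short-lived cytoplasmic RNAs far more than stable ones, scattering thousands of ratios in both directions. That isn't our pattern.

So our likeliest explanation is selective inhibition: a subset of RNAs depends particularly on the affected processing or export step, while bulk export continues. Next, we use the whole-cell data to prioritise hits with steady totals, nuclear gain and cytoplasmic loss, since altered transcription or decay can also move ratios. We then confirm several hits and unchanged controls by single-molecule FISH, add oligo(dT) FISH for bulk export, and compare the hits' length, GC content, intron retention and export-factor dependence with expression-matched unaffected RNAs.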